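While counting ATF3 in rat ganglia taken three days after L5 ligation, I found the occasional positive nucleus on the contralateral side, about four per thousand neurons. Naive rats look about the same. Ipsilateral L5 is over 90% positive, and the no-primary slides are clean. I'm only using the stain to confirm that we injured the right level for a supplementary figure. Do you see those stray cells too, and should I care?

A few ATF3-positive neurons are normal in uninjured ganglia, and you needn't worry about them. Four per thousand, matching your naive rats, is baseline expression, perhaps from everyday nicks to the skin or paws. With over 90% positive in ipsilateral L5, you have confirmed the level.

For the figure, show ipsilateral and contralateral L5 with identical acquisition and display settings, and give the percentages and animal numbers in the legend, including the naive value. If you already have ipsilateral L4, add it, since much lower labelling there shows that the neighbouring nerve was largely spared.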